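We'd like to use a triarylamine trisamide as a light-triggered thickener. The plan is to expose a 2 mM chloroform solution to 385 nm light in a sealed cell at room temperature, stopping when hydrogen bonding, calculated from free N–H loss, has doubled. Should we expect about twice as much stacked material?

Your endpoint gives a whole spectral change a single name. If several species contribute, the named one gets too much credit. Biochemists make this mistake when they weigh out "histone H3" from a powder that is largely other histones.

Your lamp makes radical cations, which also remove free N–H absorbance. A few percent can affect a severalfold larger share of the molecules, probably through mixed-valence association with neutral ones. You could reach your endpoint with hardly any extra stacks.

So treat the doubling as a ceiling, and don't try subtracting the radical percentage. New bands near 3200 and 1566 cm⁻¹ may look like red-shifted, bonded amide, but belong to oxidised species. Base your endpoint on growth at 3290 and 1655 cm⁻¹ relative to a dark sample of the same age and thermal history, and confirm it promptly by small-angle scattering.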